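What if your ruler changes while you use it? Immunologists divide a displayed protein fragment's signal by the total of the surface molecule carrying it. But a surge of fragments can raise that total, probably by relieving a shortage, and the division hides part of the surge.

Or shine ultraviolet light on one face of a mouse's ear, keeping the other as your control. Deep pigment rises on the lit face and, for unknown reasons, falls on the shaded one, exaggerating the gain. The mechanisms differ, but both references move.

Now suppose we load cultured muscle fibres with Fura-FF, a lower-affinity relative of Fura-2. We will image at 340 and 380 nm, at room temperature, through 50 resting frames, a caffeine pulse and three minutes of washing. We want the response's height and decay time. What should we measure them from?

Again we have a reference that could wander and carry the answer with it. Our carrier total, our shaded face, is the 380 signal. With Fura-2, the two signals can fade at different rates, so suspect its relative too. Downward drift would trim the peak and hasten the decay, and upward drift would do the reverse.

Don't assume that dividing removes fading. Record unstimulated fibres to check. If they drift appreciably, fit an exponential to each recording's resting ratios, extend it forward, and divide the trace by that curve scaled to start at one. Keep the tail out of the fit, because calcium often lingers there. Only then subtract the baseline and measure.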